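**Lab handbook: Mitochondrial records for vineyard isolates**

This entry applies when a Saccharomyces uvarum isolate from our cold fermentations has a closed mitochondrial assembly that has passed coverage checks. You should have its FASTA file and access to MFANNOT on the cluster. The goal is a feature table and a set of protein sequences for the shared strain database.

The DNA flanking yeast mitochondrial genes is very AT-rich, so in-frame AUA triplets often occur by chance just ahead of a gene. MFANNOT accepts them as starts under table 3, the natural choice for our yeast.

1. **Run MFANNOT with `-g 4`.** This keeps those triplets from pulling gene boundaries upstream, and it leaves stop codons unchanged.
2. **Save the coordinates and delete the predicted proteins.** They carry leucine at CUN and isoleucine at AUA, where S. uvarum puts threonine and methionine.
3. **Splice the exons and translate with table 3.** This restores the correct residues within the chosen boundaries.
4. **Enter `transl_table=3` on each CDS.** Otherwise, the next person to translate the record will bring the wrong residues back.
5. **Check core genes for AUG starts and align them with curated references.** An overlong gene passes a stop codon screen, whereas an alignment exposes it and helps reveal intron mistakes.
6. **Review imported annotations in the same way.** Published records can contain misplaced starts too.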